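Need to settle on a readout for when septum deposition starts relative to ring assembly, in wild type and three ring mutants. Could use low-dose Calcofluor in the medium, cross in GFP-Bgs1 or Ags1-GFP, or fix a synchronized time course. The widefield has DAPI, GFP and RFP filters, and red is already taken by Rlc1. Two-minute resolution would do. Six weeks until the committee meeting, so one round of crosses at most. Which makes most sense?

I'd use low-dose Calcofluor in live cells. It uses your free DAPI channel, needs no crosses and reports the wall material itself. GFP-Bgs1 and Ags1-GFP report enzyme arrival, which precedes detectable deposition, and the tags could interact with your ring mutations. GFP-Bgs1 partly rescues ring sliding and septation in pxl1Δ and may help other ring mutants, so it could shrink the differences you want to measure. A fixed time course won't be synchronous enough for two-minute resolution.

Start at about 5 µg/ml in both the medium and the agarose pad, and titrate down to the lowest dose that shows early septa. EMM gives less background than YES. Image every two minutes, with a small Rlc1 stack and one medial DAPI plane, keeping the UV exposure low. Define onset as the first frame with a sustained signal above background, and time it from ring completion in about 30 cells per strain over three sessions. If mutant rings never compact cleanly, use the first appearance of Rlc1 nodes as time zero.

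Spend the first week comparing Rlc1 timing with and without dye and UV in all four strains, since ring mutants may be more sensitive than wild type. If constriction slows, reduce the light first, then the dye.

I'd also set up Ags1-GFP crosses now as insurance. They should be ready in about three weeks, in case a mutant won't tolerate Calcofluor. That tag may not be neutral either, so compare septum position and septation index with siblings lacking it in Calcofluor snapshots.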